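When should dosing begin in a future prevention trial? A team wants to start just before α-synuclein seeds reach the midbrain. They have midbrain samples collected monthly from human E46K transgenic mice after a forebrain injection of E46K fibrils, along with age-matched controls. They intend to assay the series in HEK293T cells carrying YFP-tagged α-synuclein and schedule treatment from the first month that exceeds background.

The first positive month depends on the reporter as well as the tissue. Aggregate per cell changes roughly as exp[(growth rate − dilution rate) × time]. If division outpaces growth, an E46K-only reporter stays blank despite seeds, and dosing gets scheduled too late. Growth requires compatibility and speed, which points to full-length α-synuclein–YFP combining E46K with the accelerating mutation A53T. This reasoning remains a hypothesis, so verify that construct on late samples with confirmed inclusions. Then find when its fluorescence per cell first exceeds its control-brain baseline, and dose before that month.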